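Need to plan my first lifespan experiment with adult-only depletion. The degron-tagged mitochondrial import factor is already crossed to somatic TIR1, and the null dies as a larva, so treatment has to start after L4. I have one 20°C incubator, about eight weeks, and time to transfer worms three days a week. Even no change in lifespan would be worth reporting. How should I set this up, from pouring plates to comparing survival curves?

I'd run four groups: degron plus TIR1 and TIR1 alone, each with and without auxin, since auxin itself can affect lifespan. Start three independent replicates a week apart, with 90 worms per group across three plates. Allowing one preparation week and five weeks per replicate, that just fits.

Pour NGM with 4 mM auxin (1 mM can miss phenotypes), added at about 55°C, and matching solvent controls. Store plates dark at 4°C, pour fortnightly, and seed with OP50 two days before use.

Synchronize by a four-hour egg lay using well-fed stocks, pick L4s, and start treatment the next day, calling that day zero. Use 50 µM FUdR in all groups from late L4, because progeny will otherwise swamp weekend plates. Report its use, as it can alter lifespan effects.

Score coded plates Monday, Wednesday and Friday, transferring each visit for the first week and weekly thereafter. Count worms unresponsive to prodding as dead, and censor those that bag, rupture or disappear.

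Plot Kaplan-Meier curves and run log-rank tests per replicate in OASIS 2 or R, reporting medians and censoring. A Cox model stratified by replicate, with a strain-by-auxin interaction, tests whether depletion matters beyond auxin alone.

To make a negative result convincing, report confidence intervals, verify depletion by imaging or western on days one and ten, and check that each plate batch stops degron larvae developing, using FUdR-free plates. The auxins IAA and K-NAA can give different larval phenotypes even when both appear to clear the protein. Whether that extends to lifespan is uncertain, so if you can, run the other auxin and its controls alongside one replicate. Otherwise, limit a negative conclusion to the auxin tested.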